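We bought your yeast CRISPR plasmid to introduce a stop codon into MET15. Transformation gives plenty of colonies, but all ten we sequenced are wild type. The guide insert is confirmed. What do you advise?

Plenty of colonies, all wild type, most likely means that Cas9 isn't cutting. A working guide kills most cells that fail to edit, and a correct insert doesn't guarantee an active guide.

The quickest test is four parallel transformations: no DNA, vector without a guide, your guide plasmid alone, and your guide plasmid with donor. The guide alone should give at least tenfold fewer colonies than the empty vector, often a hundredfold, and donor should restore some. Growth without DNA means the selection has failed, so pour fresh plates and check the strain's markers.

If the guide doesn't reduce colony numbers, check which version of the plasmid you have. A GAL promoter needs galactose induction, and a guide-only vector needs a separate source of Cas9. If Cas9 and the guide each have a GAL1 promoter, screen small colonies from the galactose plate, since the copies can recombine and give large, unedited colonies even with a good guide. Then confirm in your sequencing reads that the target matches and sits directly before an NGG PAM, which must not be included in the cloned spacer. If all that is right, sequence the whole plasmid and try two new guides, avoiding runs of four or more Ts.

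If the guide does kill, the donor is the likely problem. The plasmid needs a repair template to introduce a defined stop, and the edit must destroy the PAM or alter the adjacent seed to prevent recutting. Put the stop within about 10 bp of the cut, since more distant changes are often left out. Use a double-stranded donor with 40 to 50 bp of homology on each side, at about 1 to 2 µg with 200 to 500 ng of plasmid.

Before sequencing more, patch colonies onto lead nitrate indicator plates, where met15 mutants turn dark brown. This could also find a rare edit on your existing plates. Medium lacking methionine and cysteine works too, but streak thinly because dense mutant patches can still grow. If any loss of function will do, replacing MET15 with a drug marker is a dependable fallback.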